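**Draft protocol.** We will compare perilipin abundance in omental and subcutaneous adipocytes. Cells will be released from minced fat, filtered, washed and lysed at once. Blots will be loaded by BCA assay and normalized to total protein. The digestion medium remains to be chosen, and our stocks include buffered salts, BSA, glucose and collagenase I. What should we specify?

**Comments.** The reference assigns an entire signal to one source, which overstates that source whenever another contributes. Spectroscopists meet this when they attribute all loss of an infrared band to hydrogen bonding, though radicals also deplete it, probably through association with neutral molecules.

Any BSA carried over would count as adipocyte protein and enlarge the denominator. Unequal carryover could invent a depot difference. Albumin can also give a false band at 60–65 kDa, and extra washing reliably cures neither problem.

1. Omit BSA throughout, including during digestion.
2. Digest in buffered salts with 5 mM glucose and 0.05% collagenase I for 45–60 minutes at 37°C.
3. Filter, wash three times and lyse.
4. Check yield on one biopsy split with and without BSA, since evidence that it is preserved is limited.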